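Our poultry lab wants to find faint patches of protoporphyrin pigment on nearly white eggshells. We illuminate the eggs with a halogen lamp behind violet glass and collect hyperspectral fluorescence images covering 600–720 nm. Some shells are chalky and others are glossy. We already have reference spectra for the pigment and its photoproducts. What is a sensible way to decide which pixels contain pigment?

Fit your references with nonnegative amplitudes, together with a line, b₀ + b₁(λ − 660)/60, leaving both line coefficients free. The slope must be allowed to go positive. Red lamp light can get through violet glass, bounce off the shell and outweigh the declining natural fluorescence. Forcing a downward baseline would blur, and probably shrink, weak pigment estimates.

Accept each pixel only if its pigment amplitude exceeds its own 99.99% confidence half-width, obtained from s²(AᵀA)⁻¹, where s² is residual variance and A is the design matrix. Check residuals on pigment-free shell, especially glossy areas.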